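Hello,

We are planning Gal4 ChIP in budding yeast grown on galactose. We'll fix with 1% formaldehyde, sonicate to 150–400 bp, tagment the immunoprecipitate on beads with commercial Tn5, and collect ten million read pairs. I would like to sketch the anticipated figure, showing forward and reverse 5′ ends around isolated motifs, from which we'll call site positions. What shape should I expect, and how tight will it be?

**Reply**

The familiar two-lobed figure assumes that the ends you sequence are the ones the molecule had when it was selected. Your protocol breaks that assumption. Only a piece that spans the selected point must begin to its left and finish to its right, so retaining other pieces fills in the wrong side of each profile.

With Gal4 as that point and Tn5 dividing the fragments, expect overlapping strand profiles, with shoulders running for hundreds of bases. Tn5 probably holds the divided DNA together, and probably reacts more often with your longer fragments. Its sequence preference adds bias, even with commercial enzyme. I can't give a figure for the extra coordinate error, but paired peaks could mislead you.

In short, expect worse resolution than ordinary ligation-based ChIP-seq gives. For your figure, sonicate toward the short end of your range, elute and reverse the crosslinks. Purify, end-repair and A-tail the DNA, then ligate adapters onto those ends. Sketch two broad lobes, forward on the left and reverse on the right, up to about one insert length apart, and call each site halfway between their modes.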